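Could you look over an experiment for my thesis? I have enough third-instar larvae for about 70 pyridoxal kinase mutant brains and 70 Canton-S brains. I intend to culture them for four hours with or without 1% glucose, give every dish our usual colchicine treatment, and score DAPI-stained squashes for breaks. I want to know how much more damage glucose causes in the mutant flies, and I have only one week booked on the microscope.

A quick write-up would claim that all groups were equally arrested, and that would be wrong. Expect about 40% of mitotic cells in your glucose-treated mutants to keep their spindles, while the other groups lose theirs. Your most important slides may therefore offer fewer scorable metaphases. Tyrosine, present throughout, roughly halves this resistance.

1. Dissolve tyrosine at 0.31 mg/mL (1.7 mM) directly in warm 0.7% NaCl, because it is poorly soluble. Cool the solution before adding fetal bovine serum to 10%.
2. Use this medium for all four groups, so that tyrosine is not a difference between them. Set up an extra dish of glucose-treated mutants without tyrosine.
3. Incubate each group in 2 mL at 25°C. After 2.5 hours, add colchicine to the same dish to reach 10 µM, and continue for 90 minutes. Stronger or longer treatment is untested.
4. Give the hypotonic treatment, fix, squash and stain.
5. Aim for 800 metaphases from at least eight brains per group. Work out 100 × aberrations / metaphases for each brain, then compare the glucose effect between genotypes. If shattering makes counting impossible, switch every group to the percentage of cells with aberrations.
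6. Watch for anaphases, which reveal failed arrest. Immunostain spare brains from each condition for tubulin and record the fraction of mitotic cells with spindles. Around a fifth may remain in glucose-treated mutants even with tyrosine.
7. Compare breakage in the extra dish with its tyrosine counterpart. Tyrosine does not appear to alter breakage, but the evidence is thin. Its known benefit is better spindle removal, so any older counts remain usable.

Do not substitute pyridoxal phosphate. At 1 mM it improves arrest too, but it suppresses the breaks you want to measure and belongs only in a rescue control. Finally, this behavior is known for just one allele, so let your tubulin staining confirm it in your stock.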